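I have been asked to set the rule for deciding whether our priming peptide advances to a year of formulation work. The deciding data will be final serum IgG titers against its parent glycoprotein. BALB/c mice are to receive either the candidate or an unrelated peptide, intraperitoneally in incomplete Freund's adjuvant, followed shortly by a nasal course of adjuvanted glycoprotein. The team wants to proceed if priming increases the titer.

My first thought is to advance it if it beats the control, but a useless candidate could pass that test. At least one unrelated peptide lowers titers about threefold in this kind of regimen. Whether ours does is unknown, and a year's work would rest on it.

So I need mice primed with adjuvant alone, taken through the same complete nasal course. A buffer-only group will show me the adjuvant's own effect. I'll run ANOVA on final log titers and inspect each peptide's confidence interval against adjuvant alone.

If the control falls below that baseline, I'll report suppression and size the candidate's effect against adjuvant alone. A close match with a narrow interval clears the control for this readout and regimen. An inconclusive interval means more mice before we commit. I'll also measure final antibodies to both peptides, though antibodies to the candidate can appear without any gain against the glycoprotein.

My rule is that formulation starts only if the candidate exceeds both the adjuvant-only group and the control peptide group.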